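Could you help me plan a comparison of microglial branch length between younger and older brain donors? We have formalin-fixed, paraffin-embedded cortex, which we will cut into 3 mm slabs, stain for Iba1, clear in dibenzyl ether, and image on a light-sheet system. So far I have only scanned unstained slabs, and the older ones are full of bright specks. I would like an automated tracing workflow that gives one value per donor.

These images arise from antibody fluorescence added to the tissue's own emission, and your specks are probably lipofuscin. A tracer can mistake pigment for cells and will cut dim branches short, so your comparison depends first on preparation.

1. After peroxide bleaching and washing, but before any antibody, give both age groups three dark hours in 10 mM copper sulfate in 50 mM ammonium acetate at pH 5. The effect outlasts staining and clearing. Borrowing the slide practice of quenching afterward would weaken Iba1 fluorescence and could make branches appear shorter.
2. Wash in PBS for one hour, another hour, and overnight, then stain and clear.
3. Try this on spare cortex first, because reports from other laboratories disagree. Include untreated partners and no-primary controls, and hold acquisition constant. Confirm separately that pigment dims and that background-subtracted labeling holds, at the surface and at mid-depth.
4. Fix the tracing parameters, inspect traces blind to age, and exclude cells cut by the edges. Compare the groups using each donor's median branch length per cell.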